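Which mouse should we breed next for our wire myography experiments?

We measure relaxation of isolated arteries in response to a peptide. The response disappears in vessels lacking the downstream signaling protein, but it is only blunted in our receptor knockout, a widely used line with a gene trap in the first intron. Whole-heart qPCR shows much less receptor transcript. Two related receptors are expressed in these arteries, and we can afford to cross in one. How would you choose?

I would hold that money until you know whether the trapped arteries contain receptor. Splicing can bypass an intronic trap and produce normal protein, and a small amount may support substantial relaxation. Neither the line's popularity nor heart RNA tells you what is in those vessels.

Blot the arteries you actually mount, from mice of the same age, with wild-type tissue and a confirmed negative if you can get one. Receptor antibodies often cross-react, so a faint band needs that control, and a blank lane may only reflect poor sensitivity. If uncertainty remains, spend your budget on an allele that removes the coding region or an essential exon common to all isoforms, and verify protein loss.

Run concentration-response curves for that line, the trap, the downstream knockout and matched controls together, checking background effects with rescue or an independent null. If relaxation vanishes, you need no additional receptor to explain your original result. If it persists, cross a relative into the verified null. A stronger defect in a double made with the trap could reflect either one shared pathway or two parallel ones.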